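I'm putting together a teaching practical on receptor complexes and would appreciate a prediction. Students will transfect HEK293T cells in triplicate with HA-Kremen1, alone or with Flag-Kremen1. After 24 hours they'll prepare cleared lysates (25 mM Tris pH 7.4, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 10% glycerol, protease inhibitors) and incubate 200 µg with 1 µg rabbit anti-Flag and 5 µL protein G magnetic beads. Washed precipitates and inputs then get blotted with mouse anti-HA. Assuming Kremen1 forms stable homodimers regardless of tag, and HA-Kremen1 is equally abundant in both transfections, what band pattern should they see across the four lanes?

They should see HA-Kremen1 in three of the four lanes. Both inputs will show bands of similar intensity. The anti-Flag precipitate from co-transfected cells will show a band at the same position, and the precipitate from cells given HA-Kremen1 alone should be blank or nearly so.

The antibody captures Flag-Kremen1, which brings its HA-tagged partner along. Only some dimers carry both tags, so expect to recover a fraction of the HA-Kremen1. SDS sample buffer should separate the partners, giving a monomer-sized band, possibly broadened by glycosylation.

Could a membrane protein come down simply by sticking to beads or riding in undissolved membrane? That is unlikely to alter this pattern. In 1% Triton, detergent is in large excess over the lipid of an ordinary lysate, and clearing removes large fragments. The HA-only sample also presents the same amount of HA-Kremen1 to the same antibody and beads, so sticking would show up there. Blotting with mouse antibody after a rabbit pull-down also keeps heavy-chain signal low.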